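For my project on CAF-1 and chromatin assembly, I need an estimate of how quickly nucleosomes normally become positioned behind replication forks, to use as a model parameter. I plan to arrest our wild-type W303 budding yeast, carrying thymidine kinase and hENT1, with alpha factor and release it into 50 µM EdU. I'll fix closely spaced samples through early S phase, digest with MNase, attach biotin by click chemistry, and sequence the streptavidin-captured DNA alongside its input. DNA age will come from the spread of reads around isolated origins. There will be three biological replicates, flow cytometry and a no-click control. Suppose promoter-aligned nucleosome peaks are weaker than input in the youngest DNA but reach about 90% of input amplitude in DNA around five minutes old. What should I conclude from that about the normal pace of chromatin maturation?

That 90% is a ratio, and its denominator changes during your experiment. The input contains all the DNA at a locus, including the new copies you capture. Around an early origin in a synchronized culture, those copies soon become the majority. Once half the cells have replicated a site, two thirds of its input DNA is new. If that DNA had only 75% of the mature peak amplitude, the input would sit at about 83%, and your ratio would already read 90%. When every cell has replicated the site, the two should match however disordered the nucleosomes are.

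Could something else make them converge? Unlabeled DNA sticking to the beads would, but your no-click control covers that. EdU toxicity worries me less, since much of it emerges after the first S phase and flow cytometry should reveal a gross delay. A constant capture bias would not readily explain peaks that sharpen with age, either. That leaves the question of whether your input is really immature enough to mislead you. It would be if most cells copied the same promoters at nearly the same moment, or if new chromatin stayed disordered long enough to accumulate. But you are sampling early S phase, when most of the genome is unreplicated, and any given origin fires at different times in different cells. An input profile averaged over promoters should therefore be dominated by mature chromatin. The clear gap between your youngest DNA and its input fits that, and you can confirm at no cost that input amplitude holds steady across the samples you are already sequencing.

I would conclude that replication briefly disrupts nucleosome positioning, and that in wild type the pattern around promoters is largely restored within about five minutes. Run the EdU experiment as planned and use that as your time to 90% recovery. Quote it as approximate, since ages inferred from the spread of reads are population averages and depend on fork speed.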